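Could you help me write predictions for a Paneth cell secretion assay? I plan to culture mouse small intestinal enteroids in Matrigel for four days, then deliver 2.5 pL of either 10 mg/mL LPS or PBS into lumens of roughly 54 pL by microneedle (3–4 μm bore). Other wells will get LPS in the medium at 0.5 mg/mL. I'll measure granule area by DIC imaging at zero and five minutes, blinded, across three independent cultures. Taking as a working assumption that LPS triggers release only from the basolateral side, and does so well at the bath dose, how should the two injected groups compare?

The two injected groups should look alike, with little or no granule area loss at five minutes, while bath LPS produces clear release.

Injection gives about 0.44 mg/mL in the lumen, close to the bath dose, but on the side you assume is unresponsive. Could leakage through the puncture stimulate the basolateral surface? It is very unlikely to matter. The hole is small, and the lumen expands by only about 5%. You also deliver just 25 pg of LPS, so any fraction that seeps out will disperse into the surrounding Matrigel at concentrations far below the bath dose. Any slight release from the puncture itself should appear equally in the LPS and PBS groups.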